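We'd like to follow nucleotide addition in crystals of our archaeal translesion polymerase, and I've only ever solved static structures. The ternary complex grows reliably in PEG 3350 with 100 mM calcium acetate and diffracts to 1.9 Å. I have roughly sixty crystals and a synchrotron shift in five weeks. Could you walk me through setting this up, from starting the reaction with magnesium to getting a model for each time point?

I'd soak and freeze one crystal per time point, piloting a dozen now, ideally on a home source. You need natural dNTP and an extendable primer.

Rinse briefly in mother liquor with sodium acetate replacing the inhibitory calcium, then transfer into the same with 10 mM MgCl2, at pH 7 to 7.5 and constant temperature. Include 20% glycerol so you can plunge directly into nitrogen. Try 0, 1, 5, 20, 60 and 240 minutes. If nothing reacts, try 50 mM magnesium or 5 mM manganese. Then freeze six informative times in quintuplicate, keeping the rest spare.

Refine time zero first, reusing its model and free flags throughout. Fit substrate and product as alternates with grouped occupancies summing to one. Depending on the enzyme, catalytic metal site A may remain mostly calcium even after product forms and nucleotide-binding site B becomes magnesium. Try a calcium/magnesium mixture at A, refined independently of both, and check anomalous maps for lingering calcium.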